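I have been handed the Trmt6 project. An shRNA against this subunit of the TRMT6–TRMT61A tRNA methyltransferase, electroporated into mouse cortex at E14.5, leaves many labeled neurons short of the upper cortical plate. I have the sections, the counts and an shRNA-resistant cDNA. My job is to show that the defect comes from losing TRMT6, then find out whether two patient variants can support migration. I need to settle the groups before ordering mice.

My first thought is to add the cDNA back, but TRMT6 works bound to TRMT61A. Although the hairpin does not target that partner, neurons may have too little to spare, and unpaired TRMT6 could aggregate or be degraded. I could then dismiss a specific phenotype as off-target. Above all, I need a group that receives both subunits.

First I will express TRMT6 in cultured cells with and without TRMT61A, and blot soluble and total protein. Better solubility with the partner would warn me that TRMT6 alone may fail.

Beside the non-targeting control, I need four knockdown groups: empty vector, resistant TRMT6, TRMT61A, and the pair. Both cDNAs get the same promoter so that they are active in the same neurons at the same stage. I will also express the partner and the pair without knockdown, in case excess protein itself shifts neurons.

With TRMT61A present, I will titrate TRMT6 in small steps and keep the lowest dose that rescues fully. I will collect at E18.5, because a delay could disappear after birth, and compare the fraction of neurons in the upper plate with both knockdown and control. Recovery with only the pair would support a specific, partner-dependent effect. Knocking down Trmt61a should give a similar defect, and substituting catalytically inactive TRMT61A in the rescue will tell me whether methylation is required.

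The variants wait until wild type works. Each goes in with the partner, at protein levels comparable to wild type. Forced co-expression can hide instability, so I will measure solubility and enzyme activity separately and will not call a variant benign just because it rescues.

The evidence for this design is thin and comes from a different complex, with the mechanism in neurons still inferred. My TRMT6-only group will show whether this protein can manage unaided.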